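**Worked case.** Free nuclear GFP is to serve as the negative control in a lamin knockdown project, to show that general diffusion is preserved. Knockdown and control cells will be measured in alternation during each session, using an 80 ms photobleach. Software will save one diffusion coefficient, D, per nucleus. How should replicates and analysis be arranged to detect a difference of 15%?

Day-to-day drift is the familiar concern, but alternating the groups within sessions deals with it.

The replication, though, is being planned around one summary of a possibly mixed population. Repeats shrink random error. They do nothing about a summary that confuses the size of a slow minority with the speed of everything else.

Any slow GFP receives a longer exposure to the bleach and so weighs heavily in recovery. If knockdown adds a few percent of it, a one-component D can fall by more than 15% while the fast D holds steady. Extra replicates would then lend confidence to a false claim that general diffusion is impaired. Laboratories have reached opposite answers about whether free GFP has such a pool, so a pilot should check before numbers are fixed.

Save the pilot's full recoveries, nuclear outlines and timings. Model the 80 ms bleach and the interval before imaging, initially with one component per condition. Introduce a slow pool only if it corrects a repeatable pattern in residuals averaged across nuclei. If its coefficient is poorly determined, share it across nuclei and confirm that conclusions survive fixing it at 0.5 and 1 µm²/s. Choose the number of independent experiments from the variation in fast D between them. In the final analysis, resample those experiments to obtain separate confidence intervals for fast D and slow fraction.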